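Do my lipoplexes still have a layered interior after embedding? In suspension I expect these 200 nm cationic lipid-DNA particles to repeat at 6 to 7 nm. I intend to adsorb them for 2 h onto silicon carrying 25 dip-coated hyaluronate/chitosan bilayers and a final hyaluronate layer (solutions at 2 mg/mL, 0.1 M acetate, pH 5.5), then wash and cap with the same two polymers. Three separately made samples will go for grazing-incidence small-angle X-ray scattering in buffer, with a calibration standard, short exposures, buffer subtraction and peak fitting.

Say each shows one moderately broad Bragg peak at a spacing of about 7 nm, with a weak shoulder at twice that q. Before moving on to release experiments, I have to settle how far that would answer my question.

A 7 nm repeat puts the first order near 0.9 nm⁻¹ and the second near 1.8 nm⁻¹. That 1:2 ratio fits lamellae, whereas a hexagonal phase would give its next reflection near 1.55 nm⁻¹. A 200 nm particle holds at most about 30 repeats, and smaller or disordered domains readily explain a moderately broad peak.

The supporting film is a conceivable rival, since each deposition cycle could add roughly several nanometres. To diffract, however, those increments would have to persist as regular density layers. Hydrated hyaluronate and chitosan intermix over distances comparable to or greater than that spacing, and have very similar electron densities. Lipid tails and DNA-rich headgroup regions differ by roughly 30 to 50%, and intensity scales with contrast squared. The film should therefore give diffuse background, with no appreciable Bragg series.

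Hyaluronate could also displace some DNA during adsorption and capping. Wholesale exchange would require penetrating many tightly bound layers and replacing a far more densely charged polymer, so it should mainly affect the particle surface.

This result would reasonably establish that the embedded lipoplexes retain a layered interior at about the expected spacing, which is enough to proceed to release experiments. It would not show what fraction remains ordered or whether the particles keep their original size.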